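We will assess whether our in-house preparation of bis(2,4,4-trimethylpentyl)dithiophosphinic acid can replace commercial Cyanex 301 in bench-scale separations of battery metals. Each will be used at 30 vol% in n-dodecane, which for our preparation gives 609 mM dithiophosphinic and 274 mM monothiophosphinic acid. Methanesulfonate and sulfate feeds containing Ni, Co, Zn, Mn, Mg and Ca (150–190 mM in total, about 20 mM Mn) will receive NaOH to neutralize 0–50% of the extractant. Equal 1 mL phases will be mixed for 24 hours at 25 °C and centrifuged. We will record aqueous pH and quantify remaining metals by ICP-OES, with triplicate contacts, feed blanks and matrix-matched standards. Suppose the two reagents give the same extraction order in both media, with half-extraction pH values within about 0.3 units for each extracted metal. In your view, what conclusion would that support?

ICP-OES measures metal leaving the aqueous phase, regardless of which ligand removes it. Precipitation could mimic extraction, but these concentrations and the acidic conditions expected with at most half the extractant neutralized make hydroxide formation unlikely. Calcium sulfate could precipitate, but feed blanks and the methanesulfonate series would expose it. An ineffective preparation would leave metal behind or require a distinctly higher pH.

The monothiophosphinic acid, about 31% of the acid present, could assist manganese extraction. That would matter when assigning selectivity to the pure dithiophosphinic acid, but the comparison here is between two reagents as used. Any synergy is already included in the curves and has not moved manganese more than about 0.3 units from the commercial reagent's value.

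That tolerance is not exact equality. With a slope near two, 0.3 pH units corresponds to roughly fourfold in distribution ratio, which matters for closely spaced metals but would not undo a widely spaced separation.

The result would support using the in-house preparation in place of Cyanex 301 for these bench-scale extractions in both media, with operating pH set from its own curves. The conclusion applies to the mixture as prepared, and does not extend to the pure compound's selectivity, stripping or reuse.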